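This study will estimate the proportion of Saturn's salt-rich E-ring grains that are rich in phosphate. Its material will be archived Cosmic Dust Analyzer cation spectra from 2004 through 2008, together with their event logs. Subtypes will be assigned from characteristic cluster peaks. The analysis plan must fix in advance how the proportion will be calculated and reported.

We will cross-tabulate subtype and trigger mode, then make two estimates. One will cover every salt-rich spectrum. The other will be the phosphate-rich fraction p of the N impact-triggered salt-rich spectra, with standard error √[p(1−p)/N].

A pooled figure alone would conceal a nearly threefold dependence on the denominator, since ion-triggered recordings dominate the class while recognized phosphate-rich grains lie chiefly in impact-triggered ones. As the higher, restricted estimate is not demonstrably better, both will appear together, and a conclusion will be accepted only when it follows from each.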